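On a quick reading, I'd have taken a clean spin diagnostic to mean that a quantum chemistry calculation had classified a ring correctly. Yet the popular UB3LYP method can pass that check while making small excited hydrocarbons look more antiaromatic, judged by magnetic response, than a multiconfiguration method does. The reason isn't established.

What I take from it is that a borderline label can rest on a choice that the accompanying check never examines. That bears on my next job.

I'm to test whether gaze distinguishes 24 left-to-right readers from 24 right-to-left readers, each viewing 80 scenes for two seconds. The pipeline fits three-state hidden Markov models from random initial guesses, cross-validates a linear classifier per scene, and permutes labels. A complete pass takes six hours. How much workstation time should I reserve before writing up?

My verdict would also come with a check that skips an upstream choice. The seed stands where the chemist's method does, the permutation test where the spin diagnostic does, and "significant" is my borderline label. The mechanisms differ: UB3LYP leans one way, while a seed can push either way, so I need many draws rather than one contrasting method. If the group difference is weak, a single pass could wrongly settle the matter, even averaged over 80 scenes.

I'll reserve at least 60 hours, for ten seeds fixed beforehand. Each pass will refit every model and include about 2,000 participant-level shuffles. If these average well above 50%, I'll look for leakage before interpreting anything. The write-up will give every seed's accuracy, chance level and p-value, and will say "fragile" if significance depends on the seed.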